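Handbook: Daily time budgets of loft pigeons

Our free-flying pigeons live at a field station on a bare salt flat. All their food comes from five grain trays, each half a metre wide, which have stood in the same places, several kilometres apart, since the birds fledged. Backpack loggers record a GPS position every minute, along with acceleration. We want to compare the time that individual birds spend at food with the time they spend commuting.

Use the ordinary pooled hidden Markov model with two movement states. That model can mislead when animals search tightly inside patches and loosely around them, because some loose searching gets counted as transit, to a different extent in each animal. Here, food occurs only at familiar points smaller than the GPS error, with nothing to search for around them. One state can describe tray visits and the other commuting.

1. Put the tracks on a regular one-minute grid and mark long gaps as unreliable. Interpolating across a gap creates straight movement that was never observed.
2. Fix unreliable intervals and rest as separate known states, identifying rest from acceleration and the loft's position. A sleeping pigeon and a feeding pigeon look alike to GPS.
3. Calculate step lengths and turning angles, then fit two movement states to all birds together, using gamma steps and wrapped Cauchy turns. Pooling gives the states the same meaning for every bird.
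4. Repeat the fit from about 25 plausible random starting points and retain the converged fit with the highest likelihood. A single run can stop at a local optimum.
5. Inspect the fitted distributions and map the decoded tracks, as with any fit. Short steps should fall at trays and long steps along flight routes. This catches swapped labels and missed resting places.
6. Divide each bird's minutes in each movement state by its reliable, active minutes, and compare these proportions directly. There is no need to add a second search state. Even a lower BIC would not justify one by itself, since BIC tends to reward extra states in movement data.
7. Check the acceleration records for pecking before describing tray time as feeding. Positions show that a bird was beside food, but cannot show that it ate.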